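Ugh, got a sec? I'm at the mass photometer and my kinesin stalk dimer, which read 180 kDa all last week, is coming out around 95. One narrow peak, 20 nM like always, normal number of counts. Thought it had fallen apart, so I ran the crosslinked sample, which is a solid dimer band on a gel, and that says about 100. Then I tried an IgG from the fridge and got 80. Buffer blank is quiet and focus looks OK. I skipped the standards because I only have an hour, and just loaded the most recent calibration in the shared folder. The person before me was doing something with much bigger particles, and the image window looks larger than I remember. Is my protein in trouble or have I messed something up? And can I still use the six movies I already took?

Your protein is almost certainly fine, and the movies are very likely usable. IgG should read about 150 kDa, so your 80 is low by a factor of about 1.9. Applying that correction puts your dimer at 178 and the crosslinked sample at 188, right where they belong, allowing for a little added crosslinker.

Most likely, the calibration doesn't match your acquisition settings. The previous user probably left a larger field of view or a different measurement mode selected, and the file you loaded may be for other settings or another type of particle. Either mismatch can give the wrong conversion from contrast to mass.

Before you change any settings, record your usual protein standard exactly as you recorded those six movies. Use the same buffer and type of coverslip, about 10 to 20 nM, and a 60 second movie. Beta-amylase works well, with peaks at about 56, 112 and 224 kDa, or BSA gives you 66 and 132. Build a new calibration from that and apply it to all six in the analysis software. The movies store the raw signal, so loading the wrong calibration hasn't damaged them. If the IgG now comes out near 150, you're set.

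That should take about ten minutes. Since your peak is narrow and the counts are normal, I'd finish today's samples with the same settings and do the analysis after your slot. The exception is if you need to quantify monomer or small fragments, because the larger field can be less sensitive at low mass. In that case, switch back to your usual window afterward and record another standard there.

If you have no standards handy, try last week's calibration only if its settings match today's. Otherwise, scale to the IgG, which is good enough to tell dimer from monomer, and repeat with proper standards for any mass you want to publish. Put the date and field size in the new calibration's filename.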